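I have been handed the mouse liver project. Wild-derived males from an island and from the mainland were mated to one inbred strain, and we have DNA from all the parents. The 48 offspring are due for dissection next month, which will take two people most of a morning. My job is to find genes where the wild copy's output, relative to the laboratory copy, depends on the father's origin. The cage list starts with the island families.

If we follow that list, island will also mean early. My first thought is that two copies in one nucleus control for each other, but that holds only for influences that multiply both equally. Liver transcription follows the clock, and if one copy responds more strongly, the ratio moves while we dissect. Outdoors, sampling order can affect more genes than ancestry does. It may matter less in an animal room, but I have no good estimate, so I must measure it.

First I will pair island and mainland cages within randomised rack blocks. Each dissector will alternate origins and log order, time and cage position under their own name. Shuffling the libraries later would repair nothing.

For counts, I need parental SNPs phased against the inbred strain. I will swap alleles, remap and drop biased reads. In each mouse I will keep sites with both alleles, ten or more reads and an absolute log2 ratio under two, accepting the loss of real extremes. A read gets counted once per gene.

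Before testing, I will plot origin against order. If the groups ended up separated, the comparison is confounded, however flat each looks, and I need a fresh interleaved cohort. Otherwise, my precision-weighted fit for each gene is log2(wild/laboratory) = origin + block + sex + dissector + a cubic in order per dissector. I can reduce the cubic if the data are too sparse.

I want order hits and origin hits tallied together, plus origin effects before and after adjustment. A straight-line drift would bias the raw effect by its slope times the difference in mean dissection time.

Finally, I will look for log ratios balanced around zero in each mouse, scatter beyond counting noise, and closest agreement between siblings sharing haplotypes. None of that excludes confounding. What survives supports cis divergence in liver under our housing conditions, without establishing island adaptation.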